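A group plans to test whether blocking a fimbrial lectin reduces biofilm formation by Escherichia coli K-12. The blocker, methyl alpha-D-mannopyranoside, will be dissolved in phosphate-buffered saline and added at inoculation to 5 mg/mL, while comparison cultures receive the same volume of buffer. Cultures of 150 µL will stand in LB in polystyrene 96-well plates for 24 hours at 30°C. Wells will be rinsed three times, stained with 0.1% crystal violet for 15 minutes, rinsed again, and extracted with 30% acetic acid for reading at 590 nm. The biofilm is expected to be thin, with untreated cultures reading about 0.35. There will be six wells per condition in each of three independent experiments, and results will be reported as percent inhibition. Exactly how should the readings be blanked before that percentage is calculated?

The simplest blank is 30% acetic acid, but that corrects only for the solvent and plate. Crystal violet can also remain on polystyrene and adsorbed medium components, which matters when the untreated signal is only 0.35.

For illustration, suppose treated wells read 0.20 and stained sterile wells read 0.10. Inhibition is then 100 × (1 − 0.10/0.25) = 60%. Subtracting only a solvent reading of 0.04 would give 100 × (1 − 0.16/0.31), or about 48%. Shared background therefore does not cancel in the ratio, and the blank must undergo the whole procedure.

One stained blank might serve both conditions, since a neutral, highly soluble sugar should rinse away without binding much dye, and the buffer volumes are equal. However, a small effect on the residual film is not excluded, and matching the blanks costs only a few wells. Inoculated but unstained wells would miss the dye background, while a lectin-deficient strain would subtract real lectin-independent biofilm, so neither is a suitable blank.

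Each plate should therefore carry six sterile wells of LB plus buffer and six of LB plus blocker at 5 mg/mL, all at 150 µL and in positions comparable to the cultures. Incubate them for the same 24 hours at 30°C, then rinse, stain, rinse, extract and read them alongside the cultures.

Subtract the mean of each blank from the mean of its matching cultures, without setting negative values to zero. Percent inhibition is 100 × [1 − (treated mean − blocker blank mean)/(untreated mean − buffer blank mean)]. Calculate this separately for each experiment, and report the mean and spread of the three values.

The two blanks will probably agree closely and exceed acetic acid alone. Confidence in this correction is high, although its size can only be established on the plates themselves.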